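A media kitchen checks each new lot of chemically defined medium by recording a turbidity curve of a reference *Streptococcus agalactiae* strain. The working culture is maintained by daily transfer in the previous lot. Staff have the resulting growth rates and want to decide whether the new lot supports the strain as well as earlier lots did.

Turbidity sums all genotypes. If a variant gains s extra doublings per wild-type generation, its ratio to wild type after g generations is R = R₀ × 2^(sg). Each transfer adds log2(final OD/starting OD) to g, approximately, so carried cultures increasingly report the variant's growth. Defined medium can enrich mutants of the fatty acid repressor FabT within one to three overnights, potentially flattering a lot.

Therefore, minimize g. Preculture in Todd Hewitt, wash twice, and introduce defined medium only at testing. Because other strains and recipes remain untested, sequence *fabT* from starting and final populations.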